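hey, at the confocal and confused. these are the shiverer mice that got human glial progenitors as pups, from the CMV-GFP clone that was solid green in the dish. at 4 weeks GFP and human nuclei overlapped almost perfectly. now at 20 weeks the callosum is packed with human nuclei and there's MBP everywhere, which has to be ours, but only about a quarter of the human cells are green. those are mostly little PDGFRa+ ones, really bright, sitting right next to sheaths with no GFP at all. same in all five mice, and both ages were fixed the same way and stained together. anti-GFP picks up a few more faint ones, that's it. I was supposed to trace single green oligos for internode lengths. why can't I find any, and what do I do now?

Your best bet is that CMV has been silenced as the cells matured into oligodendrocytes, which is common in long-term grafts. Shiverers make no normal MBP, so the oligos are there, just unlabeled. Bright progenitors beside dark sheaths, plus the good 4-week staining, argue against fixation trouble. Compact myelin also excludes cytoplasmic GFP, but that alone would leave green cell bodies.

1. Confirm it by staining for human nuclei, GFP and CC1 or ASPA, with PDGFRa on the adjacent section. Mostly dark human oligo cell bodies support silencing. If they are green, the problem is seeing thin processes, so try amplification and a high-NA objective.

2. Get internode lengths from these brains using MBP and Caspr. Work at the graft edges or in cortex and striatum, where sheaths are sparse. Use your thickest sections, ideally 50 to 100 microns, at 63x with roughly 0.3 micron steps. Trace in 3D with Fiji's SNT, keeping only sheaths with both ends inside the stack. Aim for 50 to 100 per mouse, with mouse as your n. Thin sections bias you toward short sheaths, and regions should be reported separately.

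3. If you need measurements per cell, look for isolated MBP-positive clusters around a single human nucleus, adding CNP to follow the connecting processes. Tyramide amplification of GFP is worth one trial, but any rescued cells may be disproportionately young. You won't be able to assign sheaths to cells in the packed callosum.

4. For the next cohort, use membrane-targeted GFP under CAG at AAVS1, and check that it stays on in MBP-positive cells before grafting. Mix about 1 to 5% labeled cells with unlabeled ones, since a fully green callosum would be just as untraceable. An MBP-promoter lentiviral reporter is quicker if you can't make a new line.

While you're at the scope, tile the MBP channel and save the positions of isolated clusters. They may give you the dataset you came for.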